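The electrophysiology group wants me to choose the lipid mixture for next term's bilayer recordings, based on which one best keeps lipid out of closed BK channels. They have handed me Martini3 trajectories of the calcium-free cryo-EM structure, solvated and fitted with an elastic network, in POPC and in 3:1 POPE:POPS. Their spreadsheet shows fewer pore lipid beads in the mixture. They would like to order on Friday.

My recommendation depends on whether these runs represent the closed state. Calcium-free BK usually dewets atomistically, but it can stay wet in Martini3, possibly because the network prevents narrowing. Drying may admit much more lipid and erase this ranking.

I'll count cavity water first, then build both membranes wet and dry. For the dry versions, I'll delete the cavity water and repel only water beads with V = ½k(R − r)² within distance R of the cavity centre, starting at R = 1.1 nm and tuning R and k until just the cavity stays empty. Every system gets backbone restraints of about 1 kJ/mol/nm² to keep it aligned. I need tens of microseconds each, across independent builds, with heads and tails counted separately.

If the mixture wins only when wet, I can't recommend it as protecting the closed channel, because that pore may be an intermediate. This interpretation rests on thin evidence, so I'll check against any atomistic runs we have. The order should wait for the dry comparison.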